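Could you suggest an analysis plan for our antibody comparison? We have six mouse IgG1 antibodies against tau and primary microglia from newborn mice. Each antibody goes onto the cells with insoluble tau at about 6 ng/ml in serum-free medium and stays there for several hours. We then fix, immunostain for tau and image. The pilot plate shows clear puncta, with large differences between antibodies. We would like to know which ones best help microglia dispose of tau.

Score each antibody by how far it lowers tau staining relative to an irrelevant IgG1. The puncta represent what entered the cells minus what they degraded, and engaging Fcγ receptors promotes lysosomal degradation. An effective antibody may leave about half the control signal, while complexes that cannot engage the receptors can accumulate to about double. Choosing the brightest wells could therefore reverse your ranking.

1. Run a time course and choose an endpoint at which control tau is well above background. Even an early endpoint may include degradation.
2. Premix tau with each antibody at 0.01–10 µg/ml for 30–45 minutes at 37°C. Include matched isotype, tau-only and untreated wells.
3. Stain with a non-mouse antibody against an epitope distant from those of your candidates. Measure S, the above-background tau spot area per viable cell.
4. Calculate R = S(candidate)/S(isotype) within each cell preparation. Rank by 1 − R, largest first, across doses and three preparations.
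5. Check each hit, since blocked entry or masked detection also gives dim cells. Use an effectorless D265A version, or add anti-CD16/CD32 from 1.5 hours beforehand, titrating up to about 3 µg/ml. Tau should rebound, perhaps above control. A rebound with identical variable domains argues against masking.
6. Titrate bafilomycin A1 or chloroquine from one hour beforehand, with and without antibody. Restored staining supports lysosomal involvement, but tau-only cells brighten too, so this cannot separate antibody-driven from basal degradation.
7. Confirm delivery to acidic compartments with pHrodo-labelled antibody. Include wells without tau, because free antibody also enters cells. If you need uptake itself, measure tau loss from the medium as well.

The evidence for these effect sizes is narrow, so let the controls establish the direction in your cultures. Loss of a stained epitope does not prove complete degradation or benefit in an animal.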